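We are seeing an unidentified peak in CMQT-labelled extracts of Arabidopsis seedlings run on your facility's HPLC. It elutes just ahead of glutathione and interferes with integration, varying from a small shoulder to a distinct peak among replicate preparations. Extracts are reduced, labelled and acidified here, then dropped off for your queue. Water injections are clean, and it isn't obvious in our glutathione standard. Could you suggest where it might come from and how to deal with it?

My best bet is a by-product of the reduction and labelling, since it varies between replicate preparations. CMQT can react with the reductant, including TCEP, and readily labels DTT or mercaptoethanol. Water injections wouldn't show this, nor might your standard if it skips reduction. The next candidate is a plant thiol, particularly gamma-glutamylcysteine, followed by a plant compound such as a flavonoid that absorbs near 355 nm without labelling. Another possibility, though uncertain in plants, is HPPTCA, the adduct of cysteine and pyridoxal phosphate. Leftover CMQT labels it over about five hours in acid, giving a growing peak ahead of glutathione.

To separate these, send a blank of extraction buffer taken through every step, an extract prepared without CMQT, and a normal extract with and without gamma-glutamylcysteine added before reduction. Include a glutathione standard prepared exactly like the samples, and note the preparation times. Ask us to inject the blank and normal extract on arrival and again several hours later, as time in the queue could explain the variation.

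If the peak appears in the blank, use fresh reagents and the least reductant that gives full recovery of oxidised glutathione, keeping CMQT in excess over thiols and reductant combined. Time each step consistently. If it grows on standing, arrange a slot so that extracts stay cold and run promptly. If it grows only in the extract, compare it with an HPPTCA standard processed alike and held five hours at room temperature.

If it is steady and needs both extract and CMQT, it is probably a thiol, and growth of the same peak after spiking would support gamma-glutamylcysteine. If it appears without CMQT, it is a native plant compound, and a diode array spectrum would help classify it. Both call for better separation, so we would first lower the starting acetonitrile by about two percentage points and flatten the gradient around glutathione, then try a small pH change or another column.

If the fully processed standard develops a shoulder while the blank stays clean, the acid may be splitting glutathione itself. Halving the injection volume or diluting in starting mobile phase should improve that.

For existing runs, peak height is usually less affected by a small shoulder than area, but repeat any badly merged samples.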